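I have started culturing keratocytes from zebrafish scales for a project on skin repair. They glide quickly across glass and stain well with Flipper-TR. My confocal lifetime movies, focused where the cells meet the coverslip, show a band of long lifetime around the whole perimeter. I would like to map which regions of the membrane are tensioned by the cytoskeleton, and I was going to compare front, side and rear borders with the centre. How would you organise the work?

Build the map from how lifetime changes as you move inward, because a bright border is expected all round. Membrane attached to glass reads shorter than free membrane, by about 0.25 ns in mammalian cells. At the perimeter, the slice also collects free membrane turning upward. This produces a rim of 1–2 µm that needs no actin activity, so border-minus-centre values would make even a slack rear look tense.

First, measure that offset in your keratocytes, as I would not assume its size carries over to fish. Alongside each bottom-plane movie, image about 3 µm higher through the cell body and segment the plasma membrane.

Second, assign border sectors to advancing, quiet or retracting classes using thresholds of ±0.2 µm/min. For each class, plot lifetime against distance from the outline, to 10 µm or more if the cell permits. A reference at 5 µm would fall within the gradient you want to measure.

Third, and most importantly, obtain a baseline with actin frozen. Use 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632, confirming that your cells stop moving and remain spread. Read the rim width from where their profile levels off.

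Fourth, compute Δτ(d) = τ_untreated(d) − τ_arrested(d) at each distance d, using cells of matching shape. Micropatterns are the best-supported way to match them. If matching proves impractical, fit slopes with the outer 2 µm excluded.

Finally, compare slopes and absolute lifetimes past the rim. Actin-driven tension should give a roughly linear fall over about 10 µm behind the front, whereas the rear should settle onto a low plateau. Arrest should abolish the slope but leave the rim and offset, and 85 µM CK-666 should lower lifetime and weaken the gradient. Keratocyte lamellipodia are thin enough for both surfaces to share a slice, so check that the slope really does disappear on arrest. Tension units will need a keratocyte calibration.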